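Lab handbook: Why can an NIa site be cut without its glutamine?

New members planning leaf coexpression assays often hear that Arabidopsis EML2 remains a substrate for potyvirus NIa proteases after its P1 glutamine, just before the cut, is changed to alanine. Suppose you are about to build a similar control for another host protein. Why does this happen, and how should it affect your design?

A gel reveals approximate fragment size, which cannot identify the bond that was cut. In EML2, cleavage may move one residue upstream, with the old P5 valine supplying the preferred P4 valine and the new alanine following the cut. Alternatively, a favorable site and overexpression may allow cutting at the original bond. Both would give the same bands.

1. Base your design on a cleavage test, because a P5 valine alone cannot predict the outcome.
2. Tag both ends, because one product may scarcely accumulate.
3. Run wild type and the single mutant with active and inactive protease in your intended system, to separate NIa products from background breakdown.
4. Score fragments, because intact protein can persist despite cleavage. Keep a mutant that gives none beside well-cut wild type.
5. If active protease alone produces roughly wild-type-sized fragments, first try alanines at P2 and P1. Long-isoform EML2 with both changes, expressed from pBINplus, shows no detectable cutting by turnip mosaic protease, although isoform and vector might contribute.
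6. Retest, since resistance may not transfer between substrates or proteases, and adopt the construct once it passes.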